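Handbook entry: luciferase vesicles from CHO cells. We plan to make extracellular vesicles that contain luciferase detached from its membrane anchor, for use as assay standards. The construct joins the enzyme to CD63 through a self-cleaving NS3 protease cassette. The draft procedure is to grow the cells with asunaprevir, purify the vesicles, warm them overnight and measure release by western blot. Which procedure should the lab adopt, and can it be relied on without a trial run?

Start from drug-free production with no warming. With Cre made in suspension 293 cells, asunaprevir leaves almost all the cargo tethered, and up to 72 hours at 22 or 37°C releases no appreciable extra. Drug-free vesicles yield cleaved Cre plus some fusion, and also gain nothing from warming.

You can rely on that for Cre in those cells, and on the logic of the controls below. Release of luciferase from CHO vesicles is not established, so it needs a trial run.

1. Transfect cells in serum-free medium without asunaprevir. This is the candidate production condition.
2. Give a small parallel culture 3 µM asunaprevir. It marks the intact fusion and tests the draft procedure.
3. Express unanchored luciferase in another culture. If it appears in vesicles as well as cells, suspect passive loading or contamination.
4. Harvest at 48 hours. Isolate at 4°C by differential centrifugation, iodixanol flotation and a PBS wash to separate vesicles from debris and soluble protein. Use them fresh or store them at −80°C.
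5. Split the drug-treated and drug-free preparations, and warm part of each as drafted. This separates the effect of drug from that of warming.
6. Blot cells and equal amounts of vesicles for luciferase, so that vesicle yield does not distort the comparison. Calculate band sizes from your construct.
7. Treat vesicles with proteinase K, with and without detergent. Cargo digested only with detergent is enclosed. This does not show when it was cut, which could be during isolation or lysis.
8. If cleaved cargo is scarce, switch to the C1A/S155D DnaB mini-intein and blot again. It gives more cleaved Cre, but luciferase needs its own check.

Adopt drug or warming only if it gives more cleaved luciferase than the drug-free, unwarmed sample. Otherwise strike both from the procedure.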